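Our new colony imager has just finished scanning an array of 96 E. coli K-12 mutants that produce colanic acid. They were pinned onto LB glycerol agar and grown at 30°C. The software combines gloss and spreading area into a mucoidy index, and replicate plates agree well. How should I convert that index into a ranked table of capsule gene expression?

Gloss and spreading can both be dominated by polymer that has left the cells. Your camera therefore shares the weakness of scoring by eye: a mutant that anchors its capsule may score low despite much higher expression. No conversion is reliable, including an inverted one, since the relationship has been examined in few strains.

Report the index as morphology, and keep the low scorers in your follow-up. Grow the mutants and parent in LB glycerol broth at 30°C, taking exponential and stationary samples.

Before any deep-well harvest, centrifuge 1 ml of each for 10 minutes at 3,300 × g. Divide the turbidity halfway down by the turbidity before spinning. Encapsulated cells may remain suspended, where an aspirator would remove them, so lyse whole cultures if you see cloudiness.

Build your table from *wza* RT-qPCR, referenced first to 16S rRNA and then to the parent, with *rprA* alongside to report Rcs activity. Where transcripts and images disagree, compare cell-free with whole-culture fucose to see whether shedding explains the difference.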